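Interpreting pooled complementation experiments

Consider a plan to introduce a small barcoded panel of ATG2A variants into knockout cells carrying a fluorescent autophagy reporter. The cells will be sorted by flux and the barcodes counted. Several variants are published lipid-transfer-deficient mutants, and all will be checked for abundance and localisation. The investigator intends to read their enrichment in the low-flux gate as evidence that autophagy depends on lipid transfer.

A sorting score records whether a variant rescues, without identifying the activity it lacks. ATG2A is both a lipid carrier and a membrane tether, and published transfer mutants should be expected to show tethering defects in vitro. This is a working observation from the bench that has not been established in cells. Agreement among several mutants does not resolve the ambiguity, since they may share both defects, and abundance and localisation do not measure tethering.

Purify each variant on which the claim will rest. Test it beside wild type and a protein-free control at several concentrations near 250 nM. Record liposome tethering as absorbance at 405 nm and transfer as NBD dequenching in the same wells, and include protein alone to detect aggregation. Both readings are needed, because weak tethering can itself lower transfer.

For variants with low or unmeasured tethering, state that a tethering defect remains a possible reason for their scores. Base the mechanistic conclusion on normally expressed and localised variants that tether like wild type, lack transfer and fail to rescue.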